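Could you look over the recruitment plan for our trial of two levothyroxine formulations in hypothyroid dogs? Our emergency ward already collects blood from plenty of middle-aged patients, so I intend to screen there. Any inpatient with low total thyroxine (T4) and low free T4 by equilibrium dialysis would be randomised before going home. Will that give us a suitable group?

Move randomisation until after recovery. Acutely ill dogs can meet both criteria without being hypothyroid, and their natural rebound would look like a drug response. Treat ward results as a shortlist, and repeat both tests two to four weeks after discharge.

Laboratories vary widely in how often this happens. To plan recruitment, ask yours how often free T4 is normal in sick dogs with low total T4 whose thyroids later prove healthy. Figures covering every inpatient will look too reassuring. Enrol only recovered dogs whose repeat results and clinical signs support hypothyroidism.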